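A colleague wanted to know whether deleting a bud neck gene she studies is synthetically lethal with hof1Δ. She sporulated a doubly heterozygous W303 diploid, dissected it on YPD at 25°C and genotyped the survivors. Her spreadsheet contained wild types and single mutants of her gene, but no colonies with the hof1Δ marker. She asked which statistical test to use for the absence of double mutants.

No test can establish an interaction here, because the hof1Δ single mutants are missing too. In W303, rich medium kills these spores even at 25°C, while synthetic glucose medium lets most of them form colonies. She should repeat the dissection directly on fully supplemented, nonselective synthetic plates at 25°C, wait for the small colonies, and keep to synthetic medium for patching and genotyping. Once the number of hof1Δ singles divided by the number of wild types approaches one, missing doubles become evidence of synthetic lethality under those conditions.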